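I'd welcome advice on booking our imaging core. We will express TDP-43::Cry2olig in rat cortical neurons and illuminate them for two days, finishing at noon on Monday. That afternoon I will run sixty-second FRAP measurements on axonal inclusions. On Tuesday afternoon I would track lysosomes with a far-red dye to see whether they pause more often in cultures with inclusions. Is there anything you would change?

I would have the light end when your tracking session starts. Your schedule leaves a day of darkness, and sixty seconds of FRAP cannot tell you what will remain after that. In nematode neurites, the fusion's inclusions show no recovery through six dark hours, yet have faded away at about twelve.

Those figures come from low expression of the wild-type fusion and 72 hours of light, and labs disagree even about the worm result. Treat loss as something to check for in your rat cultures.

Prepare separate dishes for lights-off, for 6, 12 and 24 hours afterward, and for the time tracking would end. Image each dish only once, because blue excitation can switch Cry2olig back on. With the microscope settings locked, count inclusions along equal lengths of intact axon and compare them with unilluminated sister cultures of the same age.

If counts remain well above those controls, you can track anywhere within the period measured. If they sink, finish before the decline and regard later sessions as recovery experiments, without assuming that transport recovers. For now, book the core for lights-off.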